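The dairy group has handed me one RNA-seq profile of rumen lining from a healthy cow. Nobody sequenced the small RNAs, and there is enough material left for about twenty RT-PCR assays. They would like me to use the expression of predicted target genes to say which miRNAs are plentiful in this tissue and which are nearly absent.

I can suggest plentiful miRNAs, but this profile cannot supply the second list. My instinct is to pick the families with the highest targets, yet those miRNAs are not detectably scarcer than ones with ordinary targets. Once a miRNA is too scarce to repress, having still less probably changes little. Raised sets also tend to have long, GC-poor 3′UTRs, so I might be ranking gene properties. That explanation is unproven, and I'll check both features here.

So I'll search downward only. I'll keep expressed genes, map conserved TargetScan predictions onto them, and retain seed families with more than 50 targets. Against all expressed predicted targets, I'll run one-sided Wilcoxon rank sum and Welch tests on log expression. I'll also divide each family's number of targets below the background median by its number above. A candidate needs two of three supports: p < 0.1 on either test, or a top ratio, taking about as many ratios as the tests flag.

Everything else gets the label "no detected repression". I'll spread the assays across lowered, unshifted and raised families, comparing each shifted group with the unshifted one.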